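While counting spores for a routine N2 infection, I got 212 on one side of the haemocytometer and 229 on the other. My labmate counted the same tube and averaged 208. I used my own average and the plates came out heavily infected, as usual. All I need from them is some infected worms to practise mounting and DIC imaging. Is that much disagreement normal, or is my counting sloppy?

That much disagreement is normal, and your counting looks fine. Spores land on the grid at random, so a count of about 220 has an expected standard deviation of about 15, its square root. Your two sides differ by 17, and your average of 220.5 is only 6% above your labmate's. Both gaps are well within sampling noise, and neither would noticeably change a routine infection.

You have the infected worms you wanted, so go ahead and mount them:

- Make a fresh, thin pad of 2–5% agarose, using two slides with a layer of tape on them as spacers.
- Pick 10–20 worms into about 5 µl of M9 with 5–10 mM levamisole or 10–25 mM sodium azide. Carry over as little bacteria as you can, and give them a few minutes to stop moving.
- Lower a no. 1.5 coverslip gently from one edge, because heavily infected worms burst easily. Image within about half an hour, or seal the edges to slow drying.
- Find the worms at 10x, then move to 60x or 100x oil. Set Köhler illumination, check that the condenser prism matches the objective, and adjust the bias until you get clear relief on a grey background.
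- Focus through the intestine. Assuming this is Nematocida parisii, meronts look like smooth clearings among the gut granules, while spores are small refractile rods, often packed in clusters. Spores are usually easy to find by 48–72 hours after infection at 25°C.

Put some uninfected N2 of a similar age on a second pad if you have them, since normal gut granules are the easiest thing to mistake for spores at first. The granules are round and vary in size, whereas spores are elongated and much more uniform. Start with worms that are still moving well on the plate, as their anatomy will be much easier to read.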